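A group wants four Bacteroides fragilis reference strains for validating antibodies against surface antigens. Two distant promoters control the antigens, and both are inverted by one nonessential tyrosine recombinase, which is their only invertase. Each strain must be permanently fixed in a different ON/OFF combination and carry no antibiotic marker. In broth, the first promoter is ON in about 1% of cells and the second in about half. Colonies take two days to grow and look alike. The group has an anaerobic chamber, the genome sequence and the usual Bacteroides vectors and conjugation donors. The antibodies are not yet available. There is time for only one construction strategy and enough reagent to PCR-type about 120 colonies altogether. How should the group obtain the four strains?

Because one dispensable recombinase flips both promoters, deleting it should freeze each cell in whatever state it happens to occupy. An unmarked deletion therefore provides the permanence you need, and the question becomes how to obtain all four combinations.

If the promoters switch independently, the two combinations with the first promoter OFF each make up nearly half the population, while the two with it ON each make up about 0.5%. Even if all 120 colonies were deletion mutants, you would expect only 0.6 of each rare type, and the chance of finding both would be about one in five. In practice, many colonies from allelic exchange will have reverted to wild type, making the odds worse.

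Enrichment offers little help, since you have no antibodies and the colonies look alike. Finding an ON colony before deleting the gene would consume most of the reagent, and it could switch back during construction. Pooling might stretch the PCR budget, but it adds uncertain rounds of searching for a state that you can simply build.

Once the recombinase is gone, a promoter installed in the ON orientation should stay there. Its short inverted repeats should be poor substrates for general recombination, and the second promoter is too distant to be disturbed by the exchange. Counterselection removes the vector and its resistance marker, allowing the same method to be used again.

Can I count on the deletion to supply even the two common combinations? Those frequencies describe a whole broth culture, whereas resolved colonies descend from one or a few integrants. If switching is slow, siblings will inherit the same orientations, and dozens of tests could return a single genotype. I cannot get the switching rate from the proportions given, so the plan should need only one starting state.

The second promoter can be replaced just as the first can. I would make one markerless deletant, allowing about 24 colonies, and read both its orientations. It will almost certainly have the first promoter OFF. Next I would install the opposite orientation of the second promoter by allelic exchange, giving both OFF/OFF and OFF/ON. Finally, I would install the first promoter ON in each, keeping all homology arms outside the invertible segments. About 20 resolved colonies for each of these three exchanges brings the total to 84.

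Before release, I would confirm antibiotic sensitivity and check that each promoter shows only its intended orientation after passage. I am fairly confident this will deliver all four strains within the reagent budget.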